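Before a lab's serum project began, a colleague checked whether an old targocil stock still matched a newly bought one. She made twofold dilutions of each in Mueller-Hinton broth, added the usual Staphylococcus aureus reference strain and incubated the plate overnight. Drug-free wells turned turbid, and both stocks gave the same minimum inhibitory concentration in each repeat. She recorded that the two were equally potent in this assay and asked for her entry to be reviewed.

Accept the entry as written. Broth potency misleads when it is used to claim that wall teichoic acid accumulation has been blocked in non-replicating cells in serum. There, growth cannot report drug activity, and even a large dose of targocil can leave the polymer elevated, so one must compare inhibitors of different steps and measure it. Her cells were multiplying in broth, and her claim concerns only growth inhibition, which she observed directly. Matching endpoints show that the stocks agree within the assay's twofold resolution. She needs no polymer extraction.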